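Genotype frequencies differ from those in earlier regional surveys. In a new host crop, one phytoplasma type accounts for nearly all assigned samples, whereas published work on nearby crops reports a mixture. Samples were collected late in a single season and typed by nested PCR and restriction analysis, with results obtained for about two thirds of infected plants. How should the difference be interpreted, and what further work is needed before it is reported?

Treat the difference as provisional, because the untyped third could hide the mixture. If all of those plants carried other types, the dominant type would fall to about two thirds of infections. Typing bias is the first thing to exclude, followed by sampling effects and then a real difference in local vectors, reservoirs or host susceptibility.

1. Compare Cts of typed and untyped plants. High Cts among failures suggest low titre, so re-extract from midribs. For low Cts, try a 1:10 dilution for inhibition, then alternative primers for mismatches. If this is stolbur tuf typing, try fusAF1/tufBR1 followed by fusAF2/tufBR1, which recovers many beet infections that the standard primers miss. Other hosts may differ, so test a few failures first.
2. Run references for each expected type, alone and mixed, since nested PCR can miss minority types. Carry blanks through both rounds, as contamination can also produce uniformity.
3. Sequence 10 to 20 dominant-type samples, all unusual profiles and any rescued failures, adding a second locus. One restriction pattern can conceal several strains. In stolbur, for example, tuf-d passes as tuf-b with HpaII, so add a separate TaiI digest.
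4. Next season, sample the new crop, neighbouring crops, weeds and vectors at the same sites, early and late, using one method. This separates host effects from year, place and timing.

The first three steps are enough for a descriptive report, giving typed and untyped counts per field and primer system, confidence intervals and the sampling dates. A claim of host association needs the fourth, ideally supported by transmission tests.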